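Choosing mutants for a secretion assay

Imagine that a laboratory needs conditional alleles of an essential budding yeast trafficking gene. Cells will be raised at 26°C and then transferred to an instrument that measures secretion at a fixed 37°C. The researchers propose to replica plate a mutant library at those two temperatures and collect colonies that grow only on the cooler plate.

This design suits its purpose. An intermediate plate matters when the aim is to find conditional alleles at any temperature, or to rule out sensitivity. Some full-length boi1 alleles on plasmids, for example, fail at 35°C but support growth at both 26°C and 37°C.

Here the mutant must be defective in an instrument running at 37°C. An allele that recovers there would be useless, whatever the reason for its recovery, so missing it costs nothing. Screen at 26°C and 37°C, confirm the candidates beside wild type, and take them into the assay.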